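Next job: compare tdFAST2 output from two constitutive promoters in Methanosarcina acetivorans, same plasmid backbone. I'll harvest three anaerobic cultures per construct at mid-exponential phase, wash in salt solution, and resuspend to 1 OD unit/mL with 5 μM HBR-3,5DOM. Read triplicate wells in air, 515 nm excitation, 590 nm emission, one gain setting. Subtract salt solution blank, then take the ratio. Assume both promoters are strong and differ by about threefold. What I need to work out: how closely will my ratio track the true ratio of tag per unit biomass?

Let's ask what would reach the detector with no tag present. Methanogens fluoresce strongly through F420, but that absorbs near 420 nm and emits near 470 nm, well away from our settings. Free HBR-3,5DOM is very dim, and washing removes most medium fluorescence, including any resorufin. We would see a low floor from these sources and scattered light, which the salt blank does not fully remove.

If that floor is a fraction b of the weaker signal, we measure (3 + b)/(1 + b). At 5% we get 2.9, and at 20% we get 2.7. To fall to 2, background would have to equal the weaker signal, which is unlikely with two strong promoters. Untagged cells with dye would measure it directly.

Could the brighter sample run short of dye? Even at 1% of cell protein, the tag supplies only roughly 0.1 to 0.2 μM binding sites against 5 μM dye, so occupancy should match. FAST needs no oxygen maturation, so reading promptly in air is fine, and equal OD makes light losses similar.

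We should therefore track the true ratio closely, probably within about 10%, reading roughly 2.7 to 3.0 for a true threefold difference.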